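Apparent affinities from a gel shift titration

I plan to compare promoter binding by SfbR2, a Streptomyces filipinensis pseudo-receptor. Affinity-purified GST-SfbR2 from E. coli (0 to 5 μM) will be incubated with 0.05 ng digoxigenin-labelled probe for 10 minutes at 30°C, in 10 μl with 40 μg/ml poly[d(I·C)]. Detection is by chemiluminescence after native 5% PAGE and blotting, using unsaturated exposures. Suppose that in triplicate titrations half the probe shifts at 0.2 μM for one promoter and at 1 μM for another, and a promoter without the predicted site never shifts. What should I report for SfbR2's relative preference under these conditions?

When the probe is far less concentrated than the protein, the protein concentration that shifts half of it approximates the apparent dissociation constant. Here, 0.05 ng of a probe a few hundred base pairs long in 10 μl is roughly 25 pM, thousands of times below either midpoint, so that condition holds.

Could GST be doing the binding? It has no appreciable DNA-binding activity, poly[d(I·C)] is present in large excess, and the promoter lacking the site stays unshifted with up to 5 μM of the same fusion. The shifts can be attributed to SfbR2. Both titrations also use the same protein, so its active fraction cancels in the comparison.

Report an approximately **fivefold preference for the first promoter**, with apparent dissociation constants of 0.2 μM and 1 μM for GST-SfbR2 at 30°C in 40 μg/ml poly[d(I·C)]. Give the spread of the triplicates, and state that the promoter without the site showed no detectable binding up to 5 μM.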